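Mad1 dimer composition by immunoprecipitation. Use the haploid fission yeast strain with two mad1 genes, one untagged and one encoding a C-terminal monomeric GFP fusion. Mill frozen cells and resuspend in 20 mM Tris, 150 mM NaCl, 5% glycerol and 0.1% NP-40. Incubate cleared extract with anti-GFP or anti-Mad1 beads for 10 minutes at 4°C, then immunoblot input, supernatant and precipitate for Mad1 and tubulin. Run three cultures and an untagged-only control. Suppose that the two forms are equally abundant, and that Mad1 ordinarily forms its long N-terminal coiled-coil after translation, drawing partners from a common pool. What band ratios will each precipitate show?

I'll begin by counting dimers. With equal amounts of each form pairing at random, I get one tagged homodimer for every two mixed dimers and one untagged homodimer. Anti-GFP captures the first two classes, which together contain four tagged chains and two untagged chains. Anti-Mad1 captures all three.

If I imagine getting a misleading result despite clean controls, the obvious one is an anti-GFP precipitate with almost no untagged Mad1, which I would read as pairing between products of the same mRNA. Could the tag cause that by excluding untagged partners? Neither tubulin nor the untagged-only strain would reveal it. However, the GFP is at the C terminus, away from the long N-terminal coiled-coil, and is monomeric, so it has little tendency to favour tagged partners. Any crowding should also be worse with two tags than with one. Erasing the mixed dimers would require a strong preference for like partners, and I see no plausible source for it.

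I also wonder about subunits swapping after lysis, which those controls would miss too. A long coiled-coil is unlikely to exchange much during brief, cold handling in mild buffer, and reshuffling an already random population would leave the ratios unchanged anyway.

Finally, the larger fusion could transfer less efficiently, or lose some GFP to proteolysis. That might shift the apparent ratio modestly, but is unlikely to remove a band. Comparing each precipitate with its input corrects for unequal detection.

I therefore expect tagged to untagged Mad1 at about 2:1 in the anti-GFP precipitate and about 1:1 in the anti-Mad1 precipitate, matching the input. If GFP capture is complete, its supernatant will retain about half the untagged Mad1 and almost no tagged protein. The untagged-only control should give no Mad1 with anti-GFP and a single band with anti-Mad1, and tubulin should stay in the supernatants.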